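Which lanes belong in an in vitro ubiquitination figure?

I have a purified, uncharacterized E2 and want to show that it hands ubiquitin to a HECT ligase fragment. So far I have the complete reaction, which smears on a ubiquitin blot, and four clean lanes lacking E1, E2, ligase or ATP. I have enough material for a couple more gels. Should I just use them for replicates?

Spend them on a charging assay and a catalytically dead E2. Your minus-E2 lane cannot distinguish a need for the protein from a need for its chemistry, however often you repeat it. A noncatalytic E2 variant can support a smear with truncated HUWE1. That is thinly documented and may not extend to your ligase, but you can check directly.

For the first gel, mix 2.5 µM E2, 300 nM E1, 20 µM ubiquitin and 5 mM ATP in buffer with magnesium. Stop within ten minutes at room temperature and load with and without reductant. A thioester runs roughly 8.5 kDa above the E2, in the unreduced sample only.

For the second, repeat your ligase reaction with matched amounts of wild type and an active-site alanine mutant that you have confirmed is folded and unchargeable. Charging plus a cysteine-dependent smear supports transfer. If both proteins smear, the assay is inconclusive, so try less time or less enzyme.

Should your E2 resemble Ubc13, charge it without its variant partner, assay ligases both with and without that partner, and look for monoubiquitination and free chains before writing it off.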